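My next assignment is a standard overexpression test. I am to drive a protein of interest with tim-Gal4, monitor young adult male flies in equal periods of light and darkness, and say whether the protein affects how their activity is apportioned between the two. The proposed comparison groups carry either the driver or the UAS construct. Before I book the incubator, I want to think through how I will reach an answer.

Neither comparison group makes anything from a UAS transgene under Gal4. That matters because, in such males, tim-Gal4 expression of even irrelevant proteins alters day/night activity, without detectably altering period or rhythm strength. Extra replicates won't untangle that.

So I'll run driven lacZ and luciferase simultaneously, plus their undriven UAS lines. My per-fly score is (day − night)/(day + night), using mean activities. I'll set my protein's change from its parental controls against the reporters' changes from theirs. My answer will be yes only if it clearly stands out from them.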